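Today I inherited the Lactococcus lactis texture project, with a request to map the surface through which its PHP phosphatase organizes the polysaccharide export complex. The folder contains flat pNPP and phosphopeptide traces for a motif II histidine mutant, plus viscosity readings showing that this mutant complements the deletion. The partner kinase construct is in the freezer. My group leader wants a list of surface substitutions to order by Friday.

My mapping depends on that rescue being noncatalytic, which these traces cannot establish. A metal-binding histidine mutant may still dephosphorylate its kinase. The precedent is thin, so I need to check ours.

I will incubate phosphorylated kinase for two hours with wild type, this mutant, or a catalytic arginine-to-alanine mutant, then blot. Phosphotyrosine per total kinase, divided by the no-enzyme value, must stay near one for a mutant while falling for wild type. I will order substitutions only if such a mutant rescues with the kinase still hyperphosphorylated. Otherwise, there may be no scaffold to map.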